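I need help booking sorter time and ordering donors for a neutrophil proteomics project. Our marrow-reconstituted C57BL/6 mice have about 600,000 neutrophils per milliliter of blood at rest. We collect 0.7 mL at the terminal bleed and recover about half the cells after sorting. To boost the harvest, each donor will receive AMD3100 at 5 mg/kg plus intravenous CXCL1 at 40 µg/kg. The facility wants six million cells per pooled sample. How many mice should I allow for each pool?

Build a 20-minute wait into every donor's slot, with AMD3100 before it and CXCL1 after it. Injected at once, your doses can kill mice quickly, wild-type controls included, which would make any donor estimate meaningless. They have been tolerated with that gap.

On this schedule, budget for a 10- to 14-fold rise. The agents are approximately additive, giving at most about twice what one achieves. Cells per donor equal baseline concentration × fold rise × blood volume × recovery. At the lower end, that is 600,000 × 10 × 0.7 × 0.5, or 2.1 million. Three donors would barely fill a pool, so provisionally allow four.

Before ordering, verify the staggered regimen in a few animals, because the lethality is sparsely documented and results are inconsistent across labs. It may not hold in your colony. Set humane endpoints, stay with the mice after CXCL1, and halt if they show distress. Count neutrophils before dosing and hourly for three hours after CXCL1, then book the sorter around the peak.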